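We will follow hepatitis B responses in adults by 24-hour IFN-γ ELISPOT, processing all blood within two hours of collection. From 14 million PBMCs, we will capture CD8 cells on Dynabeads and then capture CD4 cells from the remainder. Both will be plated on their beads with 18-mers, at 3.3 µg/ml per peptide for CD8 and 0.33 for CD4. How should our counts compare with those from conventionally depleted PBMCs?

Delayed processing often depresses ELISPOT counts, but your two-hour limit deals with that. More consequential is that each population will be tested apart from the cells that normally surround it. A functional assay then counts only those responders that can manage alone, so greater purity may mean a less complete count.

The two subsets turn out to differ here. Your CD8 counts should be about equal to those from CD4-depleted PBMCs, probably because CD8 cells present peptide to each other. Your CD4 counts may reach only a third of those from CD8-depleted PBMCs, possibly because the second capture leaves their accessory cells behind. That figure is tentative, but you risk describing a helper defect that the preparation created.

Please delete the second capture. The anti-CD8 step already yields both preparations, from half the blood needed for separate depletions. Wash its bound cells twice and plate them without extra presenting cells. Pass the unbound cells over the magnet again, confirm over 95% CD8 depletion if you have flow cytometry, and use them for the CD4 assay. Resuspend each fraction in 2.8 ml, for 28 wells. Retain your two doses, since giving CD4 cells the CD8 concentration may itself cut their counts about threefold.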